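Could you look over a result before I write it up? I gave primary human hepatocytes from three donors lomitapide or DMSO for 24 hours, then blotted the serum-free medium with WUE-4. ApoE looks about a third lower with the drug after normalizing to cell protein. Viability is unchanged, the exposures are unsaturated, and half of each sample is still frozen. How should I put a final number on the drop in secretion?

First establish whether the amount fell. Lomitapide inhibits microsomal triglyceride transfer protein, and inhibiting it can increase ApoE sialylation in primary hepatocytes. WUE-4 detects sialylated ApoE poorly even after denaturation, so your entire drop could reflect weaker detection.

Divide every medium sample, including the DMSO controls, into two equal portions. Give one broad-specificity neuraminidase and the other buffer alone, and incubate for an hour at 37°C. Only then add SDS, which can inactivate the enzyme. Run the pairs side by side, include an enzyme-only lane and recheck linearity. The upper bands should collapse downward, and extra enzyme should add no signal.

Sum the ApoE bands in each lane. Your final number is digested lomitapide signal divided by digested DMSO signal, normalized to cell protein for each donor. If the drop appears only in the mock lanes, sialylation explains it. If it survives digestion, less ApoE accumulated, through either reduced release or increased removal.

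Evidence for this bias is limited to cultured liver cells, so confirm a central claim by mass spectrometry of unglycosylated ApoE peptides.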